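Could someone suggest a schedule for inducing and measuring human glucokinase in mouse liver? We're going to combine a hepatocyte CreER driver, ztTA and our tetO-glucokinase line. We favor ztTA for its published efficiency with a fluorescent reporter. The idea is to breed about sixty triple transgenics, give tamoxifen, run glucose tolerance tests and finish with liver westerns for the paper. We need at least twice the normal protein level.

Move the westerns to the start, and do them on a few mice before breeding sixty. A converter that works well with a reporter can give no detectable protein from another responder. That happens with ztTA in certain brain crosses, for unknown reasons, so it is worth finding out early how your liver cross behaves.

1. Breed enough mice heterozygous for all three alleles to have about four induced and four uninduced. Add four nontransgenics, and obtain a lysate known to contain human glucokinase.

2. Induce at eight weeks. A starting regimen from brain work is freshly made tamoxifen at 180 mg/kg intraperitoneally, daily for five days. Clear it with your veterinary staff and allow for losing roughly a tenth of young adults. If your driver has an established regimen that the main cohort will receive, pilot that one.

3. Collect livers 14 days after the first injection, extract in RIPA buffer and load about 30 μg per lane.

4. Probe all groups and the positive lysate with a human-specific antibody. Also probe with an antibody recognizing both mouse and human glucokinase, and with anti-GAPDH at 1:5000.

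5. For each mouse, divide total glucokinase by GAPDH, then divide by the mean of that ratio in nontransgenics.

6. Judge leak from the uninduced triples, since a Cre reporter and a protein blot can disagree. If they express human protein, test mice lacking CreER to see whether the leak needs the driver.

7. If only the positive lysate shows a human band, confirm genotypes and use PCR to test excision of the stop cassette. Without excision, check the induction and driver. With excision, check tTA and the responder, or change converter. I would try ROSA-LNL-tTA first and put it through the same pilot.

When human glucokinase depends on tamoxifen and the total reaches your twofold target, keep that converter and breed the sixty.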